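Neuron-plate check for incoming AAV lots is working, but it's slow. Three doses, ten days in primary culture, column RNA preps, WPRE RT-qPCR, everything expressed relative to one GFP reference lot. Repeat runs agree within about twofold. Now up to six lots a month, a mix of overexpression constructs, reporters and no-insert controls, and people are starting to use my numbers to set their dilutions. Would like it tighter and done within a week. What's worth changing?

The most important change is to stop expressing everything against the GFP lot. WPRE RNA reflects promoter strength and transcript stability as well as delivery, so a good no-insert lot could read low, and anyone diluting by your number would overdose their controls. Keep single-use reference aliquots for each construct and capsid, and report potency only against the matching one. Sort your past results by construct to see whether anyone needs a warning.

For matching doses across constructs, use ddPCR titers of DNase-resistant genomes. A new construct gets dosed that way, and its first validated lot becomes its reference.

For speed, try harvesting five days after transduction, and replace the columns with 96-well direct lysis and one-step RT-qPCR. Plate neurons on a standing schedule so they're ready when lots arrive. Expression will still be rising, so fix the harvest time and confirm on three or four lots that days five and ten give similar relative potencies. If they don't, try day seven.

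For precision, run four or five threefold doses in triplicate, with the reference on the same plate and the edge wells unused. Normalize to two housekeeping genes and calculate potency from the shift between parallel dose curves, omitting saturated points. Include DNase treatment and no-RT wells, because vector DNA also carries WPRE and matters more in early, crude lysates.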